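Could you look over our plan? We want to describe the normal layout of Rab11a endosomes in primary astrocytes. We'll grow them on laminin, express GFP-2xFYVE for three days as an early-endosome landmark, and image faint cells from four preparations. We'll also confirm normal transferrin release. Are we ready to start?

Every cell you describe will have lived with a marker bound to its working parts, so any distortion will repeat faithfully. Fly anatomists face this with a labelling line whose neurons have shortened branches, possibly through toxicity.

Your marker occupies PI3P, which helps supply the recycling compartment, so you might mistake scattered Rab11a for an astrocyte trait.

In fibroblasts, expressed 2xFYVE mimics Vps34 inhibition and removes the pericentriolar Rab11a cluster. Release stays normal, and faint cells aren't reliably spared. For astrocytes I can only suspect this, so run a pilot. Compare juxtanuclear Rab11a in confocal stacks of probe-expressing cells, untransfected neighbours, and cells with GFP alone or the non-binding double C215S mutant. Loss confined to the binding probe would implicate it. Take your normal layout from probe-free cells stained for EEA1 after fixation.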